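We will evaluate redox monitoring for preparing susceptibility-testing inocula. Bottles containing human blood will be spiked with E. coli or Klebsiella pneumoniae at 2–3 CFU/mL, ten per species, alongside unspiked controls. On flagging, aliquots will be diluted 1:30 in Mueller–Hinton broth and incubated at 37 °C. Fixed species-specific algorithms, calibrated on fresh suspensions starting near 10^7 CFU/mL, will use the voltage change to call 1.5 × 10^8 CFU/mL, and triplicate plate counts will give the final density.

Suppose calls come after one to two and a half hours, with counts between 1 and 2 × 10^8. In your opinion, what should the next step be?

Following the bacteria through, the 2–3 CFU/mL spike mainly sets the time to flagging, by which point there will be roughly 10^8 to 10^9 CFU/mL. Some cells stay behind with blood debris, but that only changes the starting density. The 1:30 dilution puts you near the calibration range and reduces blood to under about 1%. The cells then grow, their metabolism moves the voltage, and the plates count them independently. Calls at one to two and a half hours fit a few doublings, and the counts show that carryover has not appreciably distorted the signal.

The place I would look hardest is the wait between flagging and dilution. A bottle left for hours could become denser and enter stationary phase. A longer lag should mostly just delay the call, because the voltage follows metabolic activity. Density matters if the diluted culture starts so near the target that it overshoots before the required voltage change develops. That would take roughly 3 × 10^9 CFU/mL or more in the bottle, towards the upper end of what is likely. You are diluting on flagging, so this doesn't affect your result, although it is worth covering before routine use.

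The last gap is between colony count and usable inoculum. Clumps, particularly of Klebsiella, could count as single colonies, but that also applies to conventional suspensions and is unlikely to be large in mixed broth. Your counts already match the usual range for a 0.5 McFarland standard.

I would therefore move on to susceptibility testing itself. Run the redox-prepared inocula alongside standard suspensions from overnight colonies, using susceptible, resistant and near-breakpoint isolates of both species. Compare categorical agreement, MIC agreement where applicable, major and very major errors, and time saved. Then extend to patient bottles, recording time since flagging and including overnight waits. Nothing in these results calls for recalibrating first.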